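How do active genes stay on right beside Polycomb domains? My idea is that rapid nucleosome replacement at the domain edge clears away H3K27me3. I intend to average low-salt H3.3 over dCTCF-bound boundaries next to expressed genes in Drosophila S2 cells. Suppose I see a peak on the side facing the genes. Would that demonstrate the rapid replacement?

No, it would show H3.3 enrichment. At dCTCF-bound boundaries in S2 cells, expect average metabolic labeling of new histones to dip right where low-salt H3.3 peaks. Several other boundary classes behave likewise, whereas the signals climb together at GAGA factor sites.

Use S2 labeling, such as CATCH-IT, as your turnover readout, grouping boundaries by the proteins bound within 1 kb. Show nucleosome density alongside, because these positions are nucleosome-poor and a dip doesn't establish slower replacement per nucleosome. Leave rapid replacement out of your explanation unless the labeling supports it.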